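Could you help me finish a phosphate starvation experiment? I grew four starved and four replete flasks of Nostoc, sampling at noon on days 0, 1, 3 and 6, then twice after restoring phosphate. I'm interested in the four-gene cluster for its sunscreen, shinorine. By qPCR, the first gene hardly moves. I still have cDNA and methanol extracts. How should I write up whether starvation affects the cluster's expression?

The customary move is to let that first gene speak for the cluster, but genes transcribed together can go up, go down or sit still under one stress. Your flat trace leaves three genes untested.

Before writing, put an amplicon inside each and run every sampling day, including recovery. Measure shinorine per cell from the matching extracts. Graph each gene's starved-to-replete fold change and confidence interval beside it, allowing the product to lag. If responses differ, describe them individually and identify those following shinorine. Write “unaffected” only if all four genes' intervals exclude changes that would matter.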